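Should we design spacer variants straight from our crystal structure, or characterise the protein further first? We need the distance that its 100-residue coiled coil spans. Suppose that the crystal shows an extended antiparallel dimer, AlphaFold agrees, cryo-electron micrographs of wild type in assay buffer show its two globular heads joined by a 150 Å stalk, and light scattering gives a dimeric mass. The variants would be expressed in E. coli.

With several methods agreeing, I first ask whether one error could get past them all. If it could, their agreement is worth little more than one result. Coiled coils offer such an error: chains can fold into hairpins and pair as a four-helix bundle about half the expected length. Crystal and prediction can both favour the extended form, probably because the packings are close in energy, and the mass is identical either way.

That trap requires that nothing has measured the shape outside the crystal, and your micrographs would have. At 1.5 Å per residue, 100 residues span 150 Å when extended and only about 75 Å when doubled back. Hairpins couldn't make that stalk.

So take the extended dimer as your starting point, and design the variants from the crystal coordinates now.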